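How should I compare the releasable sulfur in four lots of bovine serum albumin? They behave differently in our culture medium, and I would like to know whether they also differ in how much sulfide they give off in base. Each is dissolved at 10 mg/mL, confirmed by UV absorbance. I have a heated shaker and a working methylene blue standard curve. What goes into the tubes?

The signal arises when hot alkali frees sulfide from protein and zinc captures it as an insoluble solid. Adding ascorbate to drive the release seems sensible, but no reductant is needed, and in NaOH at 80 °C ascorbate sharply cuts the yield. The reason is unsettled. Leave it out.

Combine 50 µL of each lot with 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Phosphate gives steadier results than NaOH. The zinc must go in before heating, or you will lose most of the signal.

Cap and shake for 45 minutes at 95 °C. Spin at 8,000 g for 2.5 minutes and wash the pellet three times with PBS. Add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. After 30 minutes, read at 663 nm against identically processed blanks and standards.

Expect roughly 270 nmol per mg. Call this alkali-labile sulfur, since ordinary disulfides contribute too.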